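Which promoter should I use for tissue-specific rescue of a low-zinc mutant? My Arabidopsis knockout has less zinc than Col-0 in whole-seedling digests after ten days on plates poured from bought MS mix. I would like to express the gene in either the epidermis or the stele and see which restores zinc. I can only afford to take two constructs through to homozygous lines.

Before cloning, establish which conditions give you something to rescue. Bought MS may include citrate, at 50 µM in one formulation, although standard MS has none. Citrate can reduce seedling iron and open a zinc gap between otherwise similar genotypes.

Mix your own MS from separate salts and regrow both genotypes with 0, 50 and 100 µM citrate, matching pH and harvest age. Evidence comes from just one mutant, so test your genotype-by-citrate interaction. If the gap needs citrate, score both constructs with it deliberately added, keeping citrate-free controls.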